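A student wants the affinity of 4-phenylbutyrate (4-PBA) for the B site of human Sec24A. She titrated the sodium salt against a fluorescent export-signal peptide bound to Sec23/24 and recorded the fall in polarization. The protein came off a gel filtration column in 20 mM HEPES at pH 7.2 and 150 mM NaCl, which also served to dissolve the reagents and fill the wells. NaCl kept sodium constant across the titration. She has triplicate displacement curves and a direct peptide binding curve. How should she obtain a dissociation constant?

Displacement curves arise because molecules take turns occupying one site. The B site holds carboxylates with a cluster of arginines, so the derivation must count every carboxylate that could compete there.

Let T be free peptide, L free drug and A acetate, the usual extra competitor, with dissociation constants KT, KL and KA. Relative to empty protein, the three complexes have abundances T/KT, L/KL and A/KA. The fraction of protein carrying peptide is therefore:

f = (T/KT) / (1 + T/KT + L/KL + A/KA)

Dividing the numerator and denominator by (1 + A/KA) shows that acetate multiplies both measured constants by that factor. In particular:

apparent KL = KL × (1 + A/KA)

This matters in buffers such as B88 or KHM, whose 110–160 mM acetate greatly outnumbers a drug with millimolar affinity. KA is not established, so one would replace acetate with chloride instead of calculating a correction.

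Here, gel filtration put the protein into HEPES and NaCl, and the reagents and salt balance introduce no acetate. Thus A is zero, the factor is one, and the ordinary analysis applies:

1. Fit the direct binding curve to obtain KT and the signals of free and bound peptide.
2. Convert polarization to anisotropy and then to the fraction of peptide bound, allowing for any change in brightness on binding.
3. Fit each displacement curve to single-site competition. With trace peptide and free protein P, the fraction of peptide bound is P/(KT + P), where P = total protein/(1 + L/KL). Millimolar drug is barely depleted, so use its added concentration for L.
4. Setting binding to half its starting value gives KL = IC50/(1 + total protein/KT). If the peptide occupies an appreciable share of the protein, fit the full mass balances instead.
5. Inspect the residuals and report KL with its uncertainty and the buffer composition.

Her existing curves can be fitted as they stand.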